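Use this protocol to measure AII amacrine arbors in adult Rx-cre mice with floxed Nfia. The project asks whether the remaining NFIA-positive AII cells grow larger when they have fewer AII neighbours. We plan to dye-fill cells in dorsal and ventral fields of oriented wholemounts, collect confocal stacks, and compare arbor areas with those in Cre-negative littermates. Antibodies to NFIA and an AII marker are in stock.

Sample the dorsal and ventral fields as planned. These regions cause trouble when their surviving cells are taken as evidence of development without Nfia. Rx-cre can remove NFIA entirely from large nasal areas while leaving scattered positive cells elsewhere, and the AII cells in those partly depleted regions still make the protein. Here the NFIA-positive cells are the intended subjects, and nobody is treating them as knockout cells. Partly deleted retina is where they are found.

1. Keep each retina oriented, and record each field's quadrant and distance from the optic nerve head. Density and arbor size can vary with position, so you will need these coordinates for the controls.
2. Fill AII cells in the planned fields, without favouring large or attractive arbors. Selecting by appearance would bias the quantity you are measuring.
3. Fill cells at corresponding positions in littermates. These show how AII cells grow with a normal complement of neighbours.
4. Stain for NFIA and the AII marker. This confirms that each filled cell belongs to the population named in the question and reveals its unfilled neighbours.
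5. Image the full depth of each cell with the same settings for both genotypes. Reject incomplete fills by one common rule, since missing branches make an arbor look small.
6. Outline the lobular and arboreal fields separately, using coded files. They occupy different layers and need not respond alike, and coding keeps expectations out of the tracing.
7. Count AII neighbours within a fixed area around each filled cell. A whole-retina average would not describe that cell's surroundings.
8. Relate arbor area to local density, and compare genotypes with cells grouped by animal. Cells from one mouse are not independent replicates.

Proceed with the original fields, and present the results as the growth of NFIA-positive AII cells in a depleted population.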